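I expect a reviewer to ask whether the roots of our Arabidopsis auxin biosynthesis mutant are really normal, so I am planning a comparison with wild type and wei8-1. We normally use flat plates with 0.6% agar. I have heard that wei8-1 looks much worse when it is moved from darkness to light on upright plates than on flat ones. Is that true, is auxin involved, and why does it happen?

Yes, it is true. On flat plates, wei8-1 has about normal root length in darkness or light alone, and shorter roots than wild type after a shift from one to the other, dark first. On upright plates, that shift produces strongly impaired gravitropism and degenerating meristems, while wild type stays healthy.

And yes, a shortage of auxin is at least part of the cause of both defects. What makes these conditions aggravate them is still a puzzle. The upright plates also contain more agar, so position, firmness or the two together could be responsible. Reproduce both.

1. Make medium with 4.33 g/L Murashige and Skoog salts, 10 g/L sucrose and 10 g/L agar, at pH 6.0.
2. Stratify the seeds for three days at 4 °C. Sow 20–30 per row on the surface, with wild type and wei8-1 next to your mutant.
3. Give two hours of light at room temperature to induce germination.
4. Stand the plates vertically in darkness at 22 °C for three days, then leave them vertical in continuous light for four.
5. Calculate the vertical growth index, which is the downward distance from root base to tip divided by root length. A root growing straight down scores one.
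6. Stain the tips with propidium iodide, image them, and count the fraction with degenerated meristems.

Look at the controls first. If wei8-1 does not clearly differ from wild type, verify the seed stock and draw no conclusion from a normal-looking mutant. If the controls separate and your mutant looks normal, report that no defect was detected, allowing for a deficit milder than that of wei8-1. If it is abnormal, measure auxin or try a rescue, since transport and signaling faults can look similar.

Your mutant may not react as wei8-1 does, but the test is cheap, so run it before calling the roots normal.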